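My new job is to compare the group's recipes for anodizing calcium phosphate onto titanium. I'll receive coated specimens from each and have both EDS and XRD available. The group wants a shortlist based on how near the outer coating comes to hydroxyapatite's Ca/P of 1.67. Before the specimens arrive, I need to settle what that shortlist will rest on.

I'll need the saw. Face-on EDS can put Ca/P several tenths above the cross-section value, so I could strike off the very coating that is mostly hydroxyapatite. That's established for grade 4 titanium in orange-juice baths at 12 kV, and worth checking in ours. I'll record surface spectra and diffraction patterns while everything is intact, then polish sections and run three line scans across each, using the outer 2 µm of thick coatings. Both ratios go in the table, but my shortlist will rest on the sections, with phases confirmed by XRD.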